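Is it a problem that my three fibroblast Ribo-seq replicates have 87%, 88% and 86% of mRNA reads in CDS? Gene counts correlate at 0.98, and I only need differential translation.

No, 86–88% of mRNA reads in CDS is a good result. The remainder normally falls mostly in 5′ UTRs, where upstream ORFs are translated, with a little in 3′ UTRs. Your replicates agree closely on that fraction, and a correlation of 0.98 is reassuring, so go ahead with the analysis.

For differential translation, I'd do the following:

- Count footprints and matched RNA-seq reads over the same CDS annotation. Excluding roughly the first 15 and last 5 codons keeps initiation and termination peaks from influencing the counts.
- Keep genes with reasonable coverage in both assays, such as at least 20 reads in three or more samples of each.
- Give DESeq2 the raw counts with the design ~ assay + condition + assay:condition, adding batch if relevant. The interaction tests for changes in translation efficiency, and an FDR of 0.05 is a sensible cutoff.

Plot footprint fold changes against RNA fold changes to see which assay drives each hit. If you particularly want to separate translational regulation from buffering, anota2seq is a good alternative. Without matched RNA-seq, you can still test ribosome occupancy, but that includes changes in mRNA abundance.

When interpreting the results, remember that standard normalization measures changes relative to other genes, so a uniform shift in translation won't show up.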